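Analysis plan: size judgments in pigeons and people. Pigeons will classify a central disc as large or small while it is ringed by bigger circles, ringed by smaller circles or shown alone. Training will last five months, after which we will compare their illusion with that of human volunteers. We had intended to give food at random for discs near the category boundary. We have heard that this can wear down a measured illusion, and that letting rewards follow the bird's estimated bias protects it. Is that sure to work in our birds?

No, although it is the first remedy to try. In simulated learners with a decision criterion for each context, rewards that disagree with perception shift those criteria. Rewarding physical size would erase their measured illusion, and rewarding ambiguous trials randomly, always or never leaves it substantially smaller. A boundary that follows the estimated bias preserves it when their perception is constant. Monkeys can show a similar decline, most likely through the same learning, but our pigeons may never adopt separate criteria.

We will therefore interleave all three displays and plot each ring's bias relative to the lone disc from first exposure, adjusting for stimulus settings. If it shrinks, we will test the following procedure.

1. Fit all displays jointly with Pr(large) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S). Here x is diameter relative to the category boundary, Φ is the cumulative normal and D is a shared decision bias. Each display has its own lapse rates λ1 and λ2, noise S and perceptual bias P. Fix P at zero for the lone disc.
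2. Use moderately wide, informative priors to reduce early fluctuation, and start each reward boundary at its prior mean.
3. Once every diameter has appeared in every display, update after each trial. Reward "large" above the posterior mean of P and "small" below it, leaving D out.
4. Compare this with our usual rewards on fresh, matched, counterbalanced surrounds for about 30 sessions. Fresh surrounds matter because the fit treats a learned, surround-specific criterion as perception.

We will require an independent perceptual measure before assigning a cause to any decline. A changing percept would also threaten the procedure, which mistracks drifting biases in simulations with separate criteria learned at animal-like rates.

We will retain our usual rewards while the bias is flat with tight error bars, and switch if the moving boundary preserves a bias that they do not.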